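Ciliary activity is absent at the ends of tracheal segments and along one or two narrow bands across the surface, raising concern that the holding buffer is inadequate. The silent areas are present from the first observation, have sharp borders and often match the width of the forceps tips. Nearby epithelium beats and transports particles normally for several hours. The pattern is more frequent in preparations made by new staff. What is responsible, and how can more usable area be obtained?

This is almost certainly mechanical damage during dissection. Forceps crush or scrape off the ciliated cells, leaving sharply bordered bands, and scissors do the same at the cut ends. An inadequate buffer would cause widespread slowing that worsens with time, so hours of normal transport nearby are good reason to keep the present one.

The main remedy is to avoid gripping any part that will be imaged. Remove the trachea with extra length and hold it only by the larynx, the surrounding connective tissue or one end that will be discarded. Free it from the oesophagus by cutting, since pulling stretches the epithelium. Do the remaining work submerged in a silicone-lined dish, with the ends pinned. Open it with a single lengthwise cut, usually through the membranous wall, keeping the inner scissor tip from dragging along the lining. Trim with one stroke of a fresh blade, and move pieces with a wide-bore pipette or a spatula under the cartilage side.

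A narrow silent margin at each cut is unavoidable, so fewer, longer segments give more usable area. Record about 0.5 mm or more from the edges where size permits, and keep transport measurements clear of the bands, because particles stall or divert there. Damaged areas will not recover during the experiment, but the rest of the preparation remains usable. Set the exclusion rule before comparing groups.

To confirm the cause, deliberately pinch a spare piece at a noted position and compare it with one handled only by its end. Propidium iodide at a few micrograms per millilitre for five to ten minutes should outline the injury, although completely stripped patches may stain little. This also makes a useful training exercise for new staff.

If bands persist with end-only handling, watch a complete dissection and mounting, looking for contact with a cannula, ligature or tissue anchor. Check the instruments under the microscope as well, since misaligned forceps encourage a harder grip.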